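A flat, vacuole-filled cell from rat fat can stain for O4, a standard badge of the myelin-forming lineage. The factor Sox10 is enough to induce the badge without completing the conversion, so reprogramming experiments scored by O4 report too many successes.

Brightness misleads similarly in nematodes fed a fluorescent fatty acid. In ordinary late larvae, the brightest bodies are gut granules. In newly dormant daf-2 larvae, most are lipid droplets, and the familiar rule misnames them. Each criterion, moved beyond its original setting, admits a second population whose properties are assigned to the first.

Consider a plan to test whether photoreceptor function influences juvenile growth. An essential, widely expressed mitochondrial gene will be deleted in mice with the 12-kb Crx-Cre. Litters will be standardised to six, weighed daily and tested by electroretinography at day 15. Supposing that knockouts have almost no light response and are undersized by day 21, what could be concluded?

The criterion here is promoter activity, and the second population comprises retinal pigment epithelium and parts of the brain. Those cells also need the gene. Attributing poor growth to photoreceptors could therefore give them a role that belongs elsewhere, and the result shows only that deletion somewhere impairs growth. Because these extra cells are altered as well as mislabelled, rescoring cannot help.

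There is a precedent, although only for the two cytosolic HSP90 genes. Their removal with the 12-kb driver causes stunting, misaligned teeth and retinal whorls, possibly through deletion outside photoreceptors. With the 219-kb BAC-Crx-Cre, outer segments still fail, but growth and lamination are normal.

Run the experiment with the BAC line, after checking eye and brain in a tdTomato reporter cross. Confirm protein loss in retinal sections and inspect the teeth. If equally unresponsive pups now grow normally, lost photoreceptor function does not explain the stunting.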